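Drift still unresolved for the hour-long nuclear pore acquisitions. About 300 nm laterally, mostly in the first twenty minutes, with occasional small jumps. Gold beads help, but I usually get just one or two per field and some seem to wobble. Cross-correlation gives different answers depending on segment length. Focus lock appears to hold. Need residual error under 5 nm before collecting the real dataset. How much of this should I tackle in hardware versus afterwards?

I should fix the jumps and fiducials at the bench, then remove smooth drift afterwards.

1. I'll let the mounted sample equilibrate for 30 minutes, clamp it firmly, secure cables and block drafts.
2. I'll aim for five to ten 100 nm gold beads per field, stuck down with polylysine before seeding cells, and reject any that wobble relative to the others.
3. I'll subtract their averaged track, splitting at jumps, then refine with redundant cross-correlation or AIM. Segments of 30 to 60 seconds are a starting point, since short ones are noisy and long ones blur drift.

A pilot passes if beads excluded from the correction stay within 5 nm after averaging down localization noise, and early and late pore centers agree. Otherwise, I'll add active lateral stabilization.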